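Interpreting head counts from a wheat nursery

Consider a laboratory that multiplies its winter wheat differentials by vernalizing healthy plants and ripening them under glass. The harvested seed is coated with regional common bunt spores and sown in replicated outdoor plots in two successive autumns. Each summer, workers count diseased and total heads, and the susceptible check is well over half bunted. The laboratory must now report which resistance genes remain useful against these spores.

Bunt incidence reflects the environment in which the inoculated plant grows, as well as host and fungus. Prolonged, steady chilling followed by indoor culture can make useful genes appear defeated, so such failures need field confirmation. In this example, only the healthy parent plants lived under glass. The inoculated generation grew outdoors, and the ordinary reading stands.

Divide bunted heads by total heads and multiply by 100. A gene is overcome if its line exceeds 10% in both seasons and effective if it never does. Marginal or split results call for another outdoor sowing.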